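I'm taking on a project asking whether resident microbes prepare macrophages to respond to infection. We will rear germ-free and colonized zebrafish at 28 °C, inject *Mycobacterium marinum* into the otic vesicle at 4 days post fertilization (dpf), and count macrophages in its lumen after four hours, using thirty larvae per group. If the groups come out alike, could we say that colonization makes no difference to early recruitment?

Before trusting a tie, I need to know that the measurement could have separated the groups. This one registers only the last step of a journey, passage into a cavity. Where that step is restricted, very different numbers can reach the outside while similarly few get through.

For macrophages approaching the ear, ease of passage depends on larval age. The lumen is a workable counting region at 3 dpf. By 4 dpf they enter less readily and build up around it. Nobody has established why, or what fraction is missed. Colonized larvae might thus draw many more cells to the ear than germ-free ones, and I'd be dismissing the microbiota without having looked where those cells were. A tie would tell me only about cells in the lumen.

To address recruitment at 4 dpf, I'll measure the lumen together with a collar of adjacent tissue. First I'll compare density profiles in infected and mock-injected colonized larvae, and fix the collar's edge where they merge. Each rearing condition needs its own mocks, since resident numbers might differ. I'll then compare the summed counts, each less its mock mean, and check that the conclusion holds with a slightly narrower and a slightly wider collar.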